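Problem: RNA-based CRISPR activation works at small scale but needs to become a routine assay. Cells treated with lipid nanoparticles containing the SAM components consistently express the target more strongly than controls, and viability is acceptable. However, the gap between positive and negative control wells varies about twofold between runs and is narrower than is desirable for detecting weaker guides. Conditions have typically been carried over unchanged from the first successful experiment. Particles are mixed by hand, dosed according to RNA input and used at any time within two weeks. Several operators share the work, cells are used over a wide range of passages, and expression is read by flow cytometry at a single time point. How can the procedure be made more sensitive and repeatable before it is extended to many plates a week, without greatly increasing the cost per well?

The likeliest cause of the variation is inconsistent delivered dose from hand mixing and particle ageing, so fix that first.

- Make larger batches with controlled mixing, dose by encapsulated RNA using RiboGreen, and freeze single-use aliquots at -80 °C in 10% sucrose, confirming potency after thawing.
- Bank cells, limit use to about ten passages, and standardise seeding and staining across operators.
- Retitrate the RNA ratio before batching. Excess MS2-p65-HSF1 can activate some promoters without a targeting guide, narrowing the gap. Vary it alone, starting near 0.8:0.00625:1 by mass (dCas9-VP64:MS2-p65-HSF1:guide), to maximise separation while matched non-targeting wells stay near untreated levels. Then titrate total dose using a weak guide, reading at 24, 48 and 72 hours.
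- Titrate the antibody, track cytometer settings with beads, and normalise to strong and non-targeting controls on each plate.

To identify the main source quickly, compare fresh and two-week-old particles on early and late passage cells in one plate. If these agree, compare operators. Scale up once Z′ consistently approaches or exceeds 0.5.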